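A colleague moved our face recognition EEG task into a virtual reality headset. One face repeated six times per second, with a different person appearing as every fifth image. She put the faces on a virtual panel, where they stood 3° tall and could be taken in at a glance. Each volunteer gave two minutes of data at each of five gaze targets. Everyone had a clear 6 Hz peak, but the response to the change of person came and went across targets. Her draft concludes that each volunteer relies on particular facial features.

The conclusion is premature because the faces are too small. In a headset, as on a monitor, visual angle is what counts. At 3° the identity response is so weak that only about one adult in seven can be expected to reach significance at all five targets. Noise near threshold then resembles personal preference. Small faces do not evidently remove fixation differences either, and the 6 Hz peak shows only visual synchronization.

She should record again with faces at least 6.7° tall, where detection levels off. That means a height of about 0.117 times the virtual viewing distance. For each person and target, she should sum the identity harmonics over occipitotemporal electrodes, leaving out multiples of 6 Hz, and require z > 1.64 against neighboring frequency bins.

Once most people pass everywhere, she can flag targets whose baseline-corrected amplitude exceeds the person's median by 2.5 scaled median absolute deviations, then confirm them in another session. For a version with one target, just below the nasion is a reasonable, tentative choice. Headset resolution may limit facial detail, so she should pilot first.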